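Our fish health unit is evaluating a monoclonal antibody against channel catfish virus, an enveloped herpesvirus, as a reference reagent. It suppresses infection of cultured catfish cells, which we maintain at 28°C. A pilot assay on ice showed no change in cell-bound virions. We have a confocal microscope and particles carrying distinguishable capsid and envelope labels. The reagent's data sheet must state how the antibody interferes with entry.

Classification will require binding measurements at the cells' growth temperature. Ice may capture only a preliminary tether, so an antibody could substantially reduce lasting attachment without altering the pilot result. We will use 28°C where mammalian protocols use 37°C.

1. Virus will spend two hours at 28°C with buffer, a neutralizing antibody dose or a matched irrelevant antibody. Each mixture will feed the cold, warm and infectivity assays.
2. Cold samples will bind on ice for 60–90 minutes before washing and fixation. Inhibition by heparin will validate tethering detection only.
3. Warm samples, on which the conclusion chiefly depends, will receive virus directly at 28°C. After 20 minutes, medium with the same treatment will replace the inoculum. Fixation will follow 100 minutes later.
4. Every cell-associated particle will be counted, inside or outside, with no protease treatment. A is the treated count per cell divided by the control count.
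5. Capsids without envelope signal will be scored as penetrated. P is the treated penetrated fraction divided by the control fraction.
6. A × P will estimate relative capsid delivery. If relative infection is much lower, we will state that some inhibition is unaccounted for.
7. Lower cold binding will indicate an initial attachment defect. Intact cold binding with low A will suggest a stable attachment defect. Intact binding at both temperatures with low P will support a penetration defect. Mixed effects will be listed together, for this cell line only.
8. To probe a late block, antibody will be added after cold binding, and cells will be warmed and briefly pulsed with polyethylene glycol. Restored infection, with no boost in controls, will implicate fusion or the uptake before it, without ruling out an attachment effect too.

The temperature concern rests on a single inhibitor of a human virus and may not apply here. Early fixation points will help us adjust the schedule and distinguish poor retention from degradation.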